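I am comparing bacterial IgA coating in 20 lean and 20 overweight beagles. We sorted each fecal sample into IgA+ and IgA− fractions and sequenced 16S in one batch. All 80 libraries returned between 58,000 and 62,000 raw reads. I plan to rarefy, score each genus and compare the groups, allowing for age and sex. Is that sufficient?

Yes. Coating scores can retain a depth effect after rarefaction when one fraction was originally sequenced much more deeply than its partner. Your libraries all started at about 60,000 reads, so there is no appreciable imbalance to adjust for.

Rarefy, remove sparse genera, and compute −(log pos − log neg) / (log pos + log neg) from the two fractions' relative abundances plus a pseudocount. Regress that score on weight group, age and sex, control the false discovery rate, and confirm any hits with bootstrap intervals.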